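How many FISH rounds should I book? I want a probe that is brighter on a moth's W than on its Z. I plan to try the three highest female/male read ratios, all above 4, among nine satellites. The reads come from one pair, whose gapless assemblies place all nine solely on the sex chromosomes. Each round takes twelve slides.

Best answer. You are choosing by genome-wide totals, which can mislead when material outside the target contributes. With satellites, autosomal copies can hide W enrichment or fake it, which normally justifies reserving probes for abundant, unbiased families.

That requires autosomal copies in the sequenced animals, and yours have none. Provided the pair's Z chromosomes carry similar amounts, which your assemblies can confirm, your ratio reduces to (Z + W)/2Z, so a value above 4 means over seven times as much on W. Missing positional markers costs nothing, since you only want brightness.

Go ahead with your top three. At one probe per slide, four moths of each sex need 24 slides, so book two rounds, with both sexes in each.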